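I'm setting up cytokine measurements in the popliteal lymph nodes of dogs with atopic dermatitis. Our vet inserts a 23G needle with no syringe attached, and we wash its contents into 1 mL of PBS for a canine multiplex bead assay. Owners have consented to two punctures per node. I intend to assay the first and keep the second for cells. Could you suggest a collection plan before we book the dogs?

Provisionally, assay the second puncture's first wash, even if pink. Washing dilutes the needle's contents roughly a hundredfold, and first punctures can give sparse, erratic protein profiles.

Use fresh needles, spin washes separately at 400 g for five minutes, freeze supernatants at −80°C, and pool only cells. Process an identical needleful of each dog's blood in 1 mL of PBS to check carryover.

This preference rests on limited human evidence, so test both punctures in your first dogs. Compare abundance, agreement between animals, and the number of cytokines detected in aspirate but not matched blood, using one detection rule.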